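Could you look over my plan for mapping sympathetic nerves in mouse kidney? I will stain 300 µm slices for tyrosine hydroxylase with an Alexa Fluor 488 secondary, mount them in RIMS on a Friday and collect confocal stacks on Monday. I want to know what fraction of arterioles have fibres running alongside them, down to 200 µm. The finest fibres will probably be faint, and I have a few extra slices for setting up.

A quick count could score arterioles as lacking nerves when their fibres are merely too dim to see. You might blame the antibody or scattering, but the iohexol in RIMS itself reduces the fluorescence of xanthene dyes, including Alexa Fluor 488. Less iohexol leaves more signal, so use your extra slices to choose the medium.

1. Prepare OPTIClear, a lower-iohexol alternative. Dissolve 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine, all w/v, in water, and adjust to pH 7–8 with hydrochloric acid. The refractive index should be 1.47–1.48.
2. Stain the extra slices together and image them in buffer to learn how bright each starts out.
3. Divide them between RIMS and OPTIClear. Give the latter at least six hours at 37 °C, and image each slice in its own medium.
4. With laser power, gain and all other settings unchanged, measure fine fibres against nearby background, both near the surface and at 200 µm.
5. Measure again after a weekend in the medium. This comparison matters most, because it reproduces Monday's conditions.
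6. If neither medium shows the fibres adequately, repeat with a non-xanthene dye such as Alexa Fluor 647, which may or may not escape the dimming. Should that fail, try an iodine-free medium.

Is OPTIClear certain to recover your fibres? No. It lessens the dimming, but Alexa Fluor 488 will still need more laser power than in buffer. Its apparent advantage after three days is a qualitative one in human brain, and the brightest medium for kidney is unknown.

Move the experiment to OPTIClear if fibres at 200 µm stand out better in it after the weekend. If RIMS shows them adequately and just as well, keep your plan.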